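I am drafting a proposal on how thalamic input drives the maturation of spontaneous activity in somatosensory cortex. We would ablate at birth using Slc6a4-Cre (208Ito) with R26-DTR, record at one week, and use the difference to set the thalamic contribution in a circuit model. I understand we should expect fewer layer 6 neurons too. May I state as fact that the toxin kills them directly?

Reporter labeling at dosing can reveal affected cells that an endpoint map misses, as happens with layer 6 here. It does not establish why they disappear. Write that direct killing is likely, while lost thalamic connections could also kill them or suppress Tbr1.

Propose imaging at birth and one week, counting every labeled population against toxin-treated Cre-negative littermates, and staining layer 6 for the receptor at birth. State plainly that about half its marker-positive neurons are lost, and model the activity change as the effect of a combined lesion until separate ablations distinguish the causes.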